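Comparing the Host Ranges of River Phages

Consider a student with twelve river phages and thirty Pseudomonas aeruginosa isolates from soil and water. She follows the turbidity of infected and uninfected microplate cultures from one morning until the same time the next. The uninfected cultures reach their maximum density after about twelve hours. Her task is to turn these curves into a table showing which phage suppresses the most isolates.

The integration endpoint largely decides which phages she can detect. A culture that begins clearing at hour thirteen looks untouched if scoring ends at the control's plateau, so a slow phage with many hosts may rank last. Host range is therefore scored over a fixed day, using R = AUC(infected)/AUC(control), where AUC is the area under each curve from 0 to 24 hours. An R below 0.8 indicates susceptibility, subject to a check against control variability. Lysis speed is tabulated independently as the earliest time the cumulative ratio falls under that cutoff.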